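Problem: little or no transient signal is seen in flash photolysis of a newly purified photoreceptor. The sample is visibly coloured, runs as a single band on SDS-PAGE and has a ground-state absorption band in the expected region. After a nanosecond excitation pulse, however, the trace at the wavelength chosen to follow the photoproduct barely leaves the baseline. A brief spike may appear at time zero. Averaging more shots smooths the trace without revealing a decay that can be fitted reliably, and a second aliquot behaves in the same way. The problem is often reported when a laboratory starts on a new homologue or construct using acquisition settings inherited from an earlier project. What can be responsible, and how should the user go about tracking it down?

The likeliest cause is that the inherited settings do not suit the new protein. Recovery times can differ by orders of magnitude between homologues, so repeated shots or the probe beam may hold a slow-cycling sample in its photoproduct state. Alternatively, the probe wavelength may lie near an isosbestic point, or the time window may miss the decay. The spike is usually scatter or fluorescence.

Start by recording spectra before and after steady illumination. If a change appears, probe at its maximum, time the recovery and leave about five time constants between shots. Attenuate the probe and examine the first shot on a fully dark-adapted sample, remembering that a long-lived product gives a step. If nothing accumulates, try several wavelengths and time bases, since the cycle may simply be fast.

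Next, run a known sample, ideally the earlier protein. If that also fails, check pump energy at the cuvette, beam overlap and triggering. Use DC coupling and an absorbance of roughly 0.3 to 0.5 at the pump wavelength.

If the control works and neither experiment shows a response, suspect free or incorrectly bound chromophore, which colour and SDS-PAGE cannot exclude. Check that the colour follows the protein through gel filtration, and reconstitute if necessary. A correctly loaded protein may have a low quantum yield or a subnanosecond cycle requiring ultrafast measurements.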